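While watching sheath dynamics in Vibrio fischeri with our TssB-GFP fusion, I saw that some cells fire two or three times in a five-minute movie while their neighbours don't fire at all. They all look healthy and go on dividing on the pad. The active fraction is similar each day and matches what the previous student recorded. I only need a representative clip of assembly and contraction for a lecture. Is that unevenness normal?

Yes, that is normal. Type VI firing varies considerably between genetically identical cells, and five minutes is a short window, so some will fire repeatedly while others do nothing. With dividing cells and an active fraction that is stable across days and users, you have nothing to troubleshoot.

Pick a cell that stays in focus and shows a sheath growing across it, abruptly shortening to about half its length, and then disappearing. Keep a few frames on either side of the event and leave a quiet neighbour or two in the crop, so the clip is representative. Add a scale bar and timestamp, hold the contrast constant, and loop it at about five to ten frames per second. Point out the cell before pressing play, because contraction happens between frames and is easy for an audience to miss.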